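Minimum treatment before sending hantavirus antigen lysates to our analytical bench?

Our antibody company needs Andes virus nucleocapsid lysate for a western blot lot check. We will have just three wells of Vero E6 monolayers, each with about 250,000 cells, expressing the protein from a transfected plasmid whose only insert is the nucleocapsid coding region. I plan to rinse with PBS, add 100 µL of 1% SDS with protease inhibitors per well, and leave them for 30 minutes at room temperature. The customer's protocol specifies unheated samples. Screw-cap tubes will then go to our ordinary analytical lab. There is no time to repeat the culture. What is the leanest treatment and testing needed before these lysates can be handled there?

The only Andes virus material entering these wells is the nucleocapsid coding region. Producing infectious hantavirus would also require the polymerase, the envelope glycoproteins and replicable copies of all three genome segments. Neither the plasmid nor Vero E6 cells supply them. Nucleocapsid can oligomerise and bind cellular RNA, but those complexes cannot replicate. There is consequently no hantavirus infectivity to remove, and an inactivation test would have nothing to measure.

The PBS rinse discards medium, residual transfection mixture and detached cells, while the intracellular antigen stays with the monolayer. Each well then receives 100 µL of 1% SDS, or 1 mg of detergent. About 250,000 cells contain roughly 50 to 100 µg of protein, which binds around 1.4 times its mass of SDS. Detergent is thus in at least sevenfold excess, ample to dissolve the cells within thirty minutes. Denaturation and the inhibitors limit proteolysis during the wait.

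On transfer, released DNA may make the lysate viscous, which affects pipetting but has no bearing on containment. The whole lysate goes into the tube, so no antigen is lost in a discarded pellet. Without heating, some nucleocapsid oligomers could persist on the blot, but that is the condition under which the customer uses the antibody. Boiling would make the lot check less representative without a safety benefit.

What reaches the analytical bench is about 300 µL of detergent solution containing recombinant protein, plasmid and dissolved components of an established cell line. Screw-cap tubes and normal laboratory practice already cover that material.

Proceed exactly as planned: rinse, lyse in 1% SDS with inhibitors for thirty minutes at room temperature, and send the unheated lysates in screw-cap tubes. No additional inactivation or infectivity testing is needed. It is effectively certain that this expression system cannot produce infectious Andes virus.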